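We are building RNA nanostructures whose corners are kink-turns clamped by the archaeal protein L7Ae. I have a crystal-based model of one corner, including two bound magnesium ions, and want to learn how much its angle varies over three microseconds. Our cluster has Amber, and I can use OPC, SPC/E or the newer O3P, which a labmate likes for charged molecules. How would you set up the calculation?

Run the corner in two fixed-charge setups, ff14SB/OL3 with SPC/E and ff19SB/OL3 with OPC, and record its contacts alongside its angle.

A kink-turn relies on 2′-OH tertiary hydrogen bonds. OPC can disrupt intricate folds and protein binding, often only after 500 ns, so an opening corner could masquerade as a flexible one. SPC/E may be safer here. Skip polarizable O3P, which with ff19SB/OL3 can disorder proteins from their loops, ends and metal sites within hundreds of nanoseconds. Compact L7Ae might survive, but the evidence is too sparse to count on it.

Restrain the magnesium if it is structural, add at least 10 Å of water, and use 0.15 M salt with parameters suited to each model. Minimize, release the positional restraints gradually, and complete four 500 ns replicas per setup before continuing.

Track tertiary and protein-RNA hydrogen bonds for all three microseconds, with a separate RMSD for each partner. View the widest angles directly. If they appear only in OPC after contacts break, keep them out of your design tolerances.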